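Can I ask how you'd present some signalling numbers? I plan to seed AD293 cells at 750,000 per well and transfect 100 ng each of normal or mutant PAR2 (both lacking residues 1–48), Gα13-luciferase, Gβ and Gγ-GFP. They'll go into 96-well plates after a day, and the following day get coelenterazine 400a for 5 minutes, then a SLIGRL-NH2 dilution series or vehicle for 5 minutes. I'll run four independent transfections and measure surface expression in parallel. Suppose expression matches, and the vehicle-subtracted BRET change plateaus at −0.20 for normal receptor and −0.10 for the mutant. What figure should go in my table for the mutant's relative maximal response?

Before dividing those numbers, I'd check whether anything in the handling could shrink one response selectively. The obvious candidate is the transfer into 96-well plates, because trypsin activates PAR2 and could leave cells desensitised. Your constructs lack residues 1–48, however, which removes both the activating cleavage site and the tethered ligand. Any native PAR2 that gets cleaved has a day to recover and is treated identically in both groups. This is very unlikely to produce a twofold difference.

Coelenterazine 400a brings some solvent with it and its light output decays over the ten minutes, while the peptide stock may add solvent of its own. The emission ratio largely cancels the fading, and matched vehicle wells remove shared drift. These effects would matter if the signal approached background or the plates were read at quite different times, neither of which your plan suggests.

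The luciferase and GFP tags set how much BRET can be lost when the G protein dissociates, but both receptors use the same sensor at the same plasmid amounts. A mutant with high basal activity could use up some of that range before peptide is added, so glance at the unsubtracted vehicle ratios. Nothing you describe points to that. With matched surface expression and real plateaus, neither fewer receptors nor insufficient peptide explains the smaller response.

I'd enter 50% of the normal receptor's maximal response, since −0.10 divided by −0.20 is 0.50. The negative signs simply reflect dissociation, and vehicle has already been subtracted. Label the column "Emax (% of unmutated PAR2 Δ1–48), SLIGRL-NH2-induced Gα13 BRET", calculate the percentage within each transfection, and give the mean and its uncertainty across the four, with the raw BRET changes alongside. The figure describes the maximal response in this assay and need not mean that intrinsic efficacy is exactly halved.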